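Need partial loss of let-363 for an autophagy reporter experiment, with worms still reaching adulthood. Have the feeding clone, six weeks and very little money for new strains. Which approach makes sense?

Use your feeding clone on the reporter strain, starting late enough to avoid larval arrest.

1. Sequence the insert, then seed plates containing 1 mM IPTG and 25 µg/ml carbenicillin.
2. Start synchronized worms at L3 and L4 at 20°C, alongside empty vector controls.
3. Score on days one to three of adulthood, and choose the condition that shifts the reporter in healthy adults.
4. Run three independent repeats, which should fit within the remaining month.

If you need knockdown during development, start L1s on 10%, 25%, 50%, 75% and undiluted clone, mixed with vector at matched density. Arrest may disappear with only slight dilution if knockdown barely passes its threshold, so take the strongest mix that gives healthy adults. Dilution is more variable, so it is my second choice.

If your reporter is GFP::LGG-1, extra puncta can also mean blocked turnover, so check flux with chloroquine or a free GFP blot.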